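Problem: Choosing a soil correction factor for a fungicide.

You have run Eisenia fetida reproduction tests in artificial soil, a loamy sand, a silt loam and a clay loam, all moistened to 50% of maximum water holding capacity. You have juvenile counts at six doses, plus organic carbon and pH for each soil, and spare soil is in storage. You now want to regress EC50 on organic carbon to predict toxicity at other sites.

Bring all four soils to the same suction, about −40 hPa (pF 1.6), and repeat any tests that ran much drier before fitting the regression. Natural soils can need roughly 65–80% of holding capacity to get there. Fine pores grip water tightly, so at 50% your clay loam may have been drier than −1,000 hPa. Because clay and carbon often increase together, drought stress could distort your slope.

1. Pack triplicates as in the vessels, record dry bulk density, saturate them, and measure water retention from pF 0 to at least 2.5.
2. Fit a retention curve for each soil. Take the artificial soil's suction at 55% of capacity as the exact target.
3. Convert each volumetric content θ at that target to w = θ × water density/dry bulk density.
4. Supply water equal to dry mass × (w − existing gravimetric content), counting the dosing solution. Mix in the fungicide first, because stirring wet soil compacts it.

Compare control reproduction, then fit the regression. EC50 values may still differ severalfold, plausibly through carbon and pH.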